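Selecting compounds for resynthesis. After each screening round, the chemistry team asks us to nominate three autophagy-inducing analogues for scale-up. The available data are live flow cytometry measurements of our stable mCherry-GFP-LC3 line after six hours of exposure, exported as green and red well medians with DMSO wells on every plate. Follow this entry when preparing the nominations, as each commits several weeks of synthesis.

1. Inspect mCherry by itself in a starvation time course and under the analogues. It can decline nearly as much as GFP within six hours, so ranking by ratio may discard the compounds that drive complete flux. Not every lab sees this, which is why we check.
2. Run matching plates of cells expressing mCherry-GFP without LC3. These reveal fluorescence changes that would otherwise be mistaken for autophagy.
3. Divide each median by its same-plate DMSO value, then divide the LC3 result by the control-line result. Call this R, keeping the colours apart so that their shared loss survives.
4. Plot 1 − R(GFP), for autolysosome formation, against 1 − R(mCherry), for degradation. Set cutoffs from DMSO variation in three or more independent experiments to avoid nominating noise.
5. Shortlist by formation, then favour analogues that also raise degradation across a dose series. Delivery can increase without any additional breakdown.
6. Before nominating, confirm that bafilomycin A1 largely prevents both losses, and immunoblot LC3 with and without it. This ties the signal to lysosomal turnover.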